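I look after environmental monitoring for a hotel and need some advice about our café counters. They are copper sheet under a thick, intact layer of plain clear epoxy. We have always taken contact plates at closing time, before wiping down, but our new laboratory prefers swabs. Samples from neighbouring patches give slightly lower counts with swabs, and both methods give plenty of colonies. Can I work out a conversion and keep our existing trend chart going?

Yes, a routine conversion is suitable. The case to worry about is bare copper, where contact plates can produce 100–1,000 times more colonies than swabs. Cells injured by the metal probably recover on gel but die while being rubbed off and eluted. Your bacteria sit on intact epoxy and never touch the copper, so that cause is absent. A slight shortfall is what you would expect from cells remaining on the surface or in the swab tip.

Use your neighbouring patches, making sure that the medium and incubation matched. Express each count per square centimetre and correct the swab results for the fraction of liquid plated. Calculate G = mean log10(contact count) − mean log10(swab count), then multiply future swab results by 10 raised to the power G.

Plot the paired differences to confirm that they are reasonably steady across cleaner and dirtier patches. Mark the changeover date on your chart and label the converted values. You can then continue reading the trend as before, with no further allowance for the metal underneath.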